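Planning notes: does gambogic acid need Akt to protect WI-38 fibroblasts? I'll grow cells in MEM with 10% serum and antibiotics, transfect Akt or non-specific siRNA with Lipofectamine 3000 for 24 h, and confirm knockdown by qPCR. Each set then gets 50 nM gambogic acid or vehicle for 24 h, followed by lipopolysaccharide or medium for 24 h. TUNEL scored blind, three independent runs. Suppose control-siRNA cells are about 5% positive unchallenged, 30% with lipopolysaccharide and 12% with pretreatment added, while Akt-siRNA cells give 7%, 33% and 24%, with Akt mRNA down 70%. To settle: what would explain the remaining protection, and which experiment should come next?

Let's put the differences on the board. With control siRNA, lipopolysaccharide adds 25 points of death and gambogic acid removes 18, or about 72%. With Akt siRNA, it adds 26 and the drug removes 9, or about 35%. We have lost roughly half the protection.

Could transfection be distorting this? Cationic lipid can injure fibroblasts or alter their response to lipopolysaccharide. But both sets receive it, baseline death is only 5% and 7%, and the challenge adds almost the same amount in each. To explain our result, it would have to produce a 12-point gap mainly in the drug-treated cells, which is unlikely.

The bigger question is how much Akt remains. We still have 30% of the message, protein can lag behind it, and the siRNA may spare other isoforms. We would only need that remaining kinase to carry half the protection, which is quite plausible in an amplifying pathway.

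So Akt contributes, and residual Akt is the simplest explanation for the rest, although a parallel route remains possible. Next we repeat the experiment with a pan-Akt inhibitor such as MK-2206, titrated around 1 µM and added before gambogic acid, including inhibitor controls with and without lipopolysaccharide. We blot total Akt, phospho-Ser473 and phospho-PRAS40 at the time of challenge, in the siRNA cells too. If protection disappears once signalling is shut off, the drug needs Akt. If it persists, we have reason to look for a second pathway.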